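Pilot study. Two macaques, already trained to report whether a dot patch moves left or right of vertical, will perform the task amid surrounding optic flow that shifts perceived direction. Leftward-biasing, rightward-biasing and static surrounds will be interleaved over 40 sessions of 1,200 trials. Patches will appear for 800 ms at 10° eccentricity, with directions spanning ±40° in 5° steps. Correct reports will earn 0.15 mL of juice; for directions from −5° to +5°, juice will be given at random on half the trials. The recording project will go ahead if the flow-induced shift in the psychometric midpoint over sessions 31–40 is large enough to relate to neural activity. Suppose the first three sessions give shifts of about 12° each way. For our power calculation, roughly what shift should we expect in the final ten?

The early 12° carries forward only if the animals keep reporting what they see, with nothing teaching them to do otherwise. Sampling error is little threat, since three sessions provide 1,200 trials per surround. The ±40° range comfortably brackets the shifted midpoints, and interleaving should prevent sustained adaptation to one flow direction. A general side preference would move all three curves together and leave their separation intact.

The reward rule is harder to dismiss. Assuming that correct means the physical direction on the screen, reward is independent of the report only from −5° to +5°, and the illusion extends well beyond that. With a 12° shift, a patch moving 10° against the bias is misreported more than half the time, and one at 15° is misreported often. Those errors cost juice, and the visible surround predicts their direction on every trial. Interleaving therefore does not stop the animals from learning a separate criterion for each surround, and they have 36,000 trials in which to do so before session 31. The measured shift could shrink even if the percept stayed the same, while the curves continued to look orderly.

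The incentive weakens once the midpoint falls to around 5°, because the nearest directions with informative feedback, ±10°, are then mostly judged correctly. That is not a floor, however. With sensory noise, further compensation still earns a little juice, and nothing rewards keeping the bias. Slow or incomplete learning is the main reason to expect some shift to remain.

The best planning estimate is roughly 4° to 5° each way in sessions 31 to 40. A substantial decline is likely, but its size is inferred from the incentives and could differ considerably between the two monkeys. Power the recording project for about 3°, and compare sessions 11 to 15 with the first three, each relative to the static surround, to see early whether the shift is eroding.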